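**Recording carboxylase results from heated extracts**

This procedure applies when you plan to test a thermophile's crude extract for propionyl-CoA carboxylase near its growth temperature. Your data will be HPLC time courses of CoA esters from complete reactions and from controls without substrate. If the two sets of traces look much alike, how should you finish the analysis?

Writing "inactive" now could dismiss a working enzyme. Limited evidence from one thermophile at 55°C shows that labeled free methylmalonate can appear despite scant thioester, possibly through hydrolysis or because activity is weak. Treat this as a risk in other organisms.

1. Add about 0.1 mM methylmalonyl-CoA to mix without propionyl-CoA, so that new synthesis cannot mask loss.
2. Incubate at assay temperature with and without extract, to separate the extract's effects from plain chemistry.
3. Quench cold at 0, 1, 5 and 10 minutes, because heat usually speeds hydrolysis.
4. Measure methylmalonyl-CoA, succinyl-CoA and free CoA. Equal losses indicate chemical breakdown. Identify the products of any extract-dependent loss, since they determine what to follow.
5. If the spike remains, investigate activity and sensitivity, because loss doesn't explain your traces.
6. If it becomes chiefly succinyl-CoA or succinate, measure those, since that is where product goes.
7. If it hydrolyzes or sensitivity is poor, try [¹³C]bicarbonate and GC-MS, which can see acid that CoA readouts miss. Its advantage is unproven, so score activity only when methylmalonate labeling rises over time and depends on ATP and propionyl-CoA.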